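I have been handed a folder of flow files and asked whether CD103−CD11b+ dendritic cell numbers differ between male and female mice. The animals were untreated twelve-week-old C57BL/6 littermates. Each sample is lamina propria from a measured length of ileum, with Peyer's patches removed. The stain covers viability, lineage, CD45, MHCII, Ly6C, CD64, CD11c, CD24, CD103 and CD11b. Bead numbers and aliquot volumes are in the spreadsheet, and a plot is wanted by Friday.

My first question is whether CD64 is enough to clear macrophages out of this gate. I know it falls short in the colon, where some macrophages lack CD64 and express CD24. They sit alongside a CD14+ dendritic cell subset, and the two together fill about 30% of the CD103−CD11b+ gate. For colon samples I would need CD14 and CD26 so that I could keep both CD26+ populations and drop the CD14+CD26− cells.

These samples are ileum from untreated adults, though. Both of those CD14+ populations are essentially missing from the small intestine at steady state. The existing stain can answer the question, and I will analyse it in the ordinary way.

1. I will check compensation and acquisition stability, then remove debris, doublets and dead cells.
2. I will take lineage-negative CD45+MHCII+ events and exclude anything positive for Ly6C or CD64.
3. Within the remainder, I will gate CD11c+CD24+ cells and then CD103−CD11b+ cells. I will fix the boundaries before looking at which animals are which sex.
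4. I will calculate cells per tube as gated events × beads added ÷ beads acquired.
5. I will divide by the fraction of the digest that was stained, and then by the tissue length, to get recovered cells per centimetre.
6. I will plot one point per mouse and estimate the difference between sexes with a confidence interval, allowing for litter and processing day.

I should also look at viability and total CD45+ yield for each sample, since a poor digest could pass for a low dendritic cell count.

I see no reason to subtract anything or request new staining. The figure legend will call these cells CD103−CD11b+ dendritic cells, list the gates, and state that the numbers are cells recovered from the ileum.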